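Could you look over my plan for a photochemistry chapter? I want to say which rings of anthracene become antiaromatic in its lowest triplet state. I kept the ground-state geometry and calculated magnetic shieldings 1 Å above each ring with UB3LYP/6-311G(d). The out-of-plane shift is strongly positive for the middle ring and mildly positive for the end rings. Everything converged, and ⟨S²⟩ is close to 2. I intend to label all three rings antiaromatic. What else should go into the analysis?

Hold off on labeling the end rings. In small acenes, UB3LYP puts triplet nucleus-independent chemical shifts, NICS(1)zz, roughly 10–30 ppm above those from full π-space CASSCF, which includes nondynamic correlation. That can make a nonaromatic ring look antiaromatic, even with your clean ⟨S²⟩. The middle ring's label should survive.

Recalculate with state-optimized CASSCF and gauge-including atomic orbitals, available in Dalton. Keep your geometry and basis, and make all fourteen π electrons and fourteen valence π orbitals active. Confirm T1 by its symmetry and dominant configurations. Take NICS(1)zz = −σzz at your existing points, with z perpendicular to the rings, using only the orbital contribution.

A ring within a few ppm of zero is nonaromatic, and its isotropic NICS(0) and NICS(1) should also be small.

If you cannot get the computer time, repeat your job with UHF, which usually errs toward aromaticity. Keep the labels on which UHF and UB3LYP agree. Where modest values fall on opposite sides of zero, write "probably nonaromatic" and print both.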